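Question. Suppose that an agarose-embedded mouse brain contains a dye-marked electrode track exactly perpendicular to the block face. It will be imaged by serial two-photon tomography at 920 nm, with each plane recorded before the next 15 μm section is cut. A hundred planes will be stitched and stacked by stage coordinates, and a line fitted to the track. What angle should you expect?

Model answer. Wrinkled or torn sections are no concern, since each image is taken while the tissue is still in the block.

However, the angle compares positions recorded many operations apart. When a repeated operation leaves a small error of consistent sign, adjacent readings agree while distant ones diverge.

Here that operation is the cycle of cutting and imaging. Neighbouring planes can match within 20 μm while the ends differ by up to a few hundred microns, mainly along one axis, probably because the blade always pushes the same way. The stage would not record such movement. At 2 μm per cut, this perpendicular track would look straight but lean by nearly 8°, suggesting a badly aimed electrode.

Expect, therefore, a possible false tilt, whose size must be measured on this instrument. Embed fluorescent agarose beads about 90 μm across around the brain, aiming for a few hundred per plane. Each spans several sections, and every slice through a sphere has the same lateral centre. Match the centres between consecutive planes, solve for all plane offsets together by weighted least squares with one plane fixed, and subtract them. The refitted track should then lie close to 0°.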